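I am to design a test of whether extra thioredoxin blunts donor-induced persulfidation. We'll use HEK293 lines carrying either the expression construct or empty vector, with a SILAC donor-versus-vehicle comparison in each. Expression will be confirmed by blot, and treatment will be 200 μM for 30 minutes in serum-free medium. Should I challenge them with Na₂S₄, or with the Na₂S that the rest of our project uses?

I'm looking for a smaller response, so there must first be a response to shrink. That makes me wary of any quick challenge that works at one remove. If the connecting chemistry is sluggish, control and test both stay at baseline, and even a powerful suppressor appears to do nothing.

Na₂S does work at one remove, as something has to be oxidized before sulfide and a reduced cysteine yield a persulfide. Probably for that reason, at least in part, this pulse can produce next to no increased sites in HEK293 cells. I could end up comparing two flat distributions and writing that thioredoxin has no effect.

I'll take Na₂S₄, then. It acts on thiols directly, and at this dose and time I expect most quantified sites to rise in the control line.

I shouldn't write off sulfide for the whole project, though. Experience elsewhere is mixed, with clear gains in total persulfidation in other cells after 1 to 24 hours and no tested explanation. My first run will be the empty-vector line with vehicle, Na₂S, and Na₂S₄ as positive control, normalized to non-cysteine peptides from the unenriched input. Na₂S gets an arm in the thioredoxin experiment only if it produces a reproducible rise there.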